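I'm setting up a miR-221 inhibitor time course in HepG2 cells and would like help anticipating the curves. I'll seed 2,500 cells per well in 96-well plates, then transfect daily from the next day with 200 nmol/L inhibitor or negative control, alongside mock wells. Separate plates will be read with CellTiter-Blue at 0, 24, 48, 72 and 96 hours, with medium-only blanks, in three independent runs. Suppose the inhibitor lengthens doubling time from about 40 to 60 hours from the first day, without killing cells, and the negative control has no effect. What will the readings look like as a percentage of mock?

Expect the inhibitor wells to read roughly 100%, 87%, 76%, 66% and 57% of mock at 0, 24, 48, 72 and 96 hours, after blank subtraction. The negative control should stay near 100% throughout.

Taking the first transfection as time zero, mock cells grow as 2^(t/40) and inhibited cells as 2^(t/60), so their ratio is 2^(−t/120). Mock wells will reach about 1.5, 2.3, 3.5 and 5.3 times their starting signal on successive days, while inhibitor wells reach about 1.3, 1.7, 2.3 and 3.0 times. Both raw curves therefore rise, and the percentage falls simply because the inhibited cells lag further behind each day.

Crowding could narrow the gap if mock wells plateaued, but your seeding density gives only about 13,000 to 20,000 cells by the end. That is below confluence for HepG2 in a 96-well plate and within the usual working range of CellTiter-Blue. The 13% difference at 24 hours may be hard to distinguish from well-to-well variation, but the separation should be clear by 72 to 96 hours.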